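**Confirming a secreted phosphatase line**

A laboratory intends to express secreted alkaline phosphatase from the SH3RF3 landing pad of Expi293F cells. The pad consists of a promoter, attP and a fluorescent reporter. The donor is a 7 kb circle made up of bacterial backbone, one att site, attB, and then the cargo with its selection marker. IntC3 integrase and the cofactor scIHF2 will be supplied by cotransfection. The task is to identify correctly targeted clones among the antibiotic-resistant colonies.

Most workers would begin with PCR across the junctions formed when the integrase joins attB to attP, and here that is the right choice.

That screen does fail in a related arrangement. When an antibody donor of about 11 kb offers both attL and attB to this pad, with the same cells and proteins, the selected, targeted clones mostly contain the whole plasmid inserted through attL. An assay for attB junctions passes over them. The phosphatase donor has no attL, so that route is unavailable, and the ordinary procedure applies.

1. Draw the plasmid opened at attB. The locus will read pad promoter, hybrid att site, cargo, backbone, hybrid att site, reporter. The backbone is present because a single crossover inserts the entire circle.

2. Design the upstream assay with a forward primer in the pad promoter and a reverse primer near the beginning of the cargo. For the downstream assay, pair a forward primer at the far end of the backbone with a reverse primer in the reporter. Calculate both product lengths from the drawing.

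3. Test DNA from the selected pool. Use parental cells as the negative control and, if available, an established attB integrant with the same primer sites as the positive control.

4. Isolate several colonies with the expected fluorescence and run both assays on each. Resistance and fluorescence do not establish where a plasmid has landed, so pick more colonies than you intend to keep.

5. Complete the normal clone verification. Sequence the two junction products and confirm the internal order by PCR. Determine copy number by Southern blot, digesting 20 μg of DNA so that the detected fragment extends into neighboring genomic sequence.

Expand and bank the single-copy clones that match the attB map.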